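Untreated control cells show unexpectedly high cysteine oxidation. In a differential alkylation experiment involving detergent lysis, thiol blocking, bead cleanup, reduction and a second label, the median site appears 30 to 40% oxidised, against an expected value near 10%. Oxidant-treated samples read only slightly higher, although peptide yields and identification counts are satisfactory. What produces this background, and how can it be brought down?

The likeliest cause is incomplete blocking, since any missed thiol takes the second label and reads as oxidised. Address these in order:

1. Strengthen blocking with 50 to 100 mM fresh NEM in 1 to 2% SDS, pH 6 to 6.5, for 30 minutes at 55 °C.
2. Prevent oxidation during harvest by including NEM in the rinse and degassed lysis buffer, with 1 mM EDTA. Fall back on quenching cells in cold 10 to 20% TCA.

To distinguish them, omit the reductant from one aliquot. Persistent second labelling indicates incomplete blocking, whereas background that falls with TCA quenching indicates handling oxidation. A fully reduced, then blocked sample establishes the assay's floor.

Check cytosolic proteins separately, because secreted and ER proteins contain genuine disulfides that raise the median.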